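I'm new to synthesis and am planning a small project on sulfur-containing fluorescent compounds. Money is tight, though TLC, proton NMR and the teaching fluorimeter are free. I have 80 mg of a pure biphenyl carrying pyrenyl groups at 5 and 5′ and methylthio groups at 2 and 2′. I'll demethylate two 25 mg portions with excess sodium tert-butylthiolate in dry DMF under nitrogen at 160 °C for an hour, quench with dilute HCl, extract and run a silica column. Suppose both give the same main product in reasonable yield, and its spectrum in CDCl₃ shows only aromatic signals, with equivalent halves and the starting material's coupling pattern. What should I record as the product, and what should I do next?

Losing the methyl signal shows that both methylthio groups have changed, but it does not show that both sulfurs remain. The intended dithiol should normally give an SH signal at roughly 3 to 4 ppm in CDCl₃. Exchange can obscure it, but its absence counts against that structure. Equivalent halves and no aliphatic signals exclude a singly demethylated product or a tert-butyl sulfide, while replacing sulfur with hydrogen would change the coupling pattern.

Two good candidates remain. The dithiol could readily oxidize in air during workup to the cyclic disulfide, a dibenzodithiine. Alternatively, at 160 °C the first thiolate formed could attack the neighbouring ring and displace methanethiolate, giving a dibenzothiophene with only one sulfur. Sulfur loss from the disulfide could lead to the same compound. I cannot confidently say which dominates, and both would be symmetrical, entirely aromatic and coupled like your starting material. The risk is recording the disulfide because it seems the natural outcome, then attributing your fluorescence results to the wrong ring system.

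Getting the same product twice does not distinguish them, and neither will TLC or fluorescence without authentic samples. A reduction test is cheap, but an unchanged spot could mean either no disulfide or rapid reoxidation on the plate. The candidates do, however, differ by 32 mass units.

Record the product as "symmetrical, methyl-free product, cyclic disulfide or dibenzothiophene, sulfur count unconfirmed", and keep your remaining 30 mg of starting material until you have paid for one mass spectrum. It needs well under a milligram. Ask for gentle APCI or APPI, since harsh ionization can strip sulfur from a disulfide. A molecular mass of 616 supports the disulfide, C₄₄H₂₄S₂, whereas 584 with no 616 supports the dibenzothiophene, C₄₄H₂₄S, with protonated ions appearing one unit higher. Name the compound and begin the fluorescence work once you have that result.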